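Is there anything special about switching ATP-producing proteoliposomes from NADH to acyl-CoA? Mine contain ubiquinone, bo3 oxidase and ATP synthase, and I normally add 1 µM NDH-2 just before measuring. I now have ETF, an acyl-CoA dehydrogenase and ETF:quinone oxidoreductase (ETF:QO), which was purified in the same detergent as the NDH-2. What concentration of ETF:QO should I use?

When you add it matters most. Put ETF:QO into the cholate-treated liposomes after ATP synthase and bo3 oxidase, using about 120 µg per 4 mg lipid, and then remove the detergent. On finished vesicles it transfers electrons but can suppress ATP synthesis from around 0.5 µM, probably by making them leak protons. Sharing a detergent with NDH-2 does not make it equally harmless. That limit may differ for your stock, so confirm that vesicles made with and without ETF:QO give similar NADH-driven ATP, and count only uncoupler-sensitive ATP from acyl-CoA.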